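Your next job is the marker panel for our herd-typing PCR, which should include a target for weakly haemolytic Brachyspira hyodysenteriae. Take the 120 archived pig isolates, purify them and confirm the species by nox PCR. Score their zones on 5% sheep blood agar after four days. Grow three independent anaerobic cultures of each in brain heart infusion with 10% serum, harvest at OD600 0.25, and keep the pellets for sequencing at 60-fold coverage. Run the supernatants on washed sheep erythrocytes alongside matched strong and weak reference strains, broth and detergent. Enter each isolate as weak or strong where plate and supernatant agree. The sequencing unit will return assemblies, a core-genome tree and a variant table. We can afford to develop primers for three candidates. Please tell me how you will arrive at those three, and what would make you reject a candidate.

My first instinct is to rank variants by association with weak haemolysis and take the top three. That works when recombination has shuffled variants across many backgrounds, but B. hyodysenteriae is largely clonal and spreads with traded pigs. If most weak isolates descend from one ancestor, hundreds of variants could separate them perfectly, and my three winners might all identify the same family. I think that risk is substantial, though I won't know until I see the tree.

Weak isolates outside the main family would therefore carry great weight, so what else could make one look weak? All three cultures are harvested at the same low density, and a strain that becomes active later would score weak every time. Reasoning only raises that possibility. Limited experimental evidence indicates that some isolates do catch up in denser culture, even with a weak plate zone, and their frequency is uncertain.

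Before ranking anything, I will regrow the weak isolates to about OD600 0.55 with matched strong and weak references, starting with those outside the main weak clade. Those that reach the strong reference will be relabelled strong and flagged. Position on the tree alone will never change a label.

My three candidates will be the variants that together best cover the remaining weak groups, described as lineage markers if only one group survives. I will reject any found in confirmed strong isolates or lacking an assay specific to the allele and species.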